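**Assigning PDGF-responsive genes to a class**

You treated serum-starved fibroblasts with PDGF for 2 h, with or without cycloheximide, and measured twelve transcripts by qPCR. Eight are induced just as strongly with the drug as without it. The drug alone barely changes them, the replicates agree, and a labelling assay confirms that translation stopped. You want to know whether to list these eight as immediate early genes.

Add an earlier harvest before listing them, and meanwhile record "cycloheximide-resistant at 2 h, class unresolved." A transcript can lose half its induction at 1 h and catch up by 2 h, probably because cycloheximide activates stress kinases and prevents synthesis of feedback repressors. None of your controls excludes this.

1. Find each first rise by sampling PDGF-treated cells at 0.5, 1, 2 and 4 h.
2. At that rise and later, collect untreated (U), PDGF-only (S), drug-only (C) and combined (B) samples. Start with 20 μM cycloheximide added 10 minutes beforehand, matching exposure in C.
3. Wherever induction is significant, calculate inhibition from linear values as 1 − (B − U)/(S − U). Flag calls that change with 1 − (B − C)/(S − U).

Inhibition that stays below 20% from onset supports immediate early status. Early inhibition of 20–80% means probable second phase, despite later recovery. Above 80%, with no drug-only effect, means clear second phase.

These cutoffs are conventions, and the evidence for catch-up is narrow, so plot all four conditions over time to check your fibroblasts.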